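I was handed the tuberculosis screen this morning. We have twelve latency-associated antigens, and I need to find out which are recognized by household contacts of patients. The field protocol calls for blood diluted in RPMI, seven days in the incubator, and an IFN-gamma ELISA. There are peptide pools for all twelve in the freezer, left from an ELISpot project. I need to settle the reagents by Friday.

Day-seven IFN-gamma depends on T cells being stimulated as they proliferate. Our peptides probably won't survive blood proteases long enough, so I could get blank wells from perfectly good antigens. I'll request all twelve as low-endotoxin recombinant proteins and use 5 µg/mL. The freezer stocks can serve for overnight work or isolated mononuclear cells.

Degradation is unproven, and other labs report mixed results. Before committing, I'll try both forms of ESAT-6 in sensitized and unexposed volunteers, harvesting overnight and after a week. Peptide responses seen only overnight would support my choice.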